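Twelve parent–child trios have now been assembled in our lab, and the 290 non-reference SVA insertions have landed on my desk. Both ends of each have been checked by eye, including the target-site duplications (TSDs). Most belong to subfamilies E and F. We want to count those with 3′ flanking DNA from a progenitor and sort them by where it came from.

An SVA can carry as few as about nine bases from its progenitor's flank, and these are often simply the progenitor's TSD. Its siblings may carry the same flank. Filtering for 30 bp and unique placement would therefore remove some of the very groups we want.

After consensus alignment, I'm saving all non-SVA sequence ahead of the downstream TSD, leaving repeats unmasked and ignoring poly(A) with stray substitutions.

The short cases need a progenitor to confirm them. I'll search the references and our own insertions for elements sharing internal variants, then look for my extra bases right behind their tails, starting at their TSDs. Failures remain unresolved. Flanks of unrelated SVAs will reveal what lengths match by luck, and I'll tally short calls separately.

The long cases need only a clear origin. Among competing hits, those with a poly(A) tail or bracketed together with an SVA by one TSD pair are probably siblings. I want the hit without those marks, ideally shared with chimpanzee.

Finally, insertions with a common segment should all lead me to one locus.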